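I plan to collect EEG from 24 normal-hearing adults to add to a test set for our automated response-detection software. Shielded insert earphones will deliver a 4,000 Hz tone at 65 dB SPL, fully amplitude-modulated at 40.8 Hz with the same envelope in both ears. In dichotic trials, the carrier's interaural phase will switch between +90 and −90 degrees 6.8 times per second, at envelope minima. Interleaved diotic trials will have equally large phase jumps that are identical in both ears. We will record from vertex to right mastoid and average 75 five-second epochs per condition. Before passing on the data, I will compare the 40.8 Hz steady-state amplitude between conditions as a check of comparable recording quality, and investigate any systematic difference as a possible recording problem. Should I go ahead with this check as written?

The check is valid only if the two conditions should produce the same 40.8 Hz response when the recording is working properly, so the question is whether the stimuli could create a real difference.

The strongest candidate is binaural processing. Interaural phase switches can evoke a following response at 6.8 Hz, and because 6 × 6.8 = 40.8, its sixth harmonic would fall exactly on the steady-state frequency. Interaural phase could also alter the steady-state response directly. With a low-frequency carrier, both would be serious concerns. However, both require sensitivity to interaural phase in the fine structure, which in humans disappears above roughly 1,400 to 1,500 Hz. A 4,000 Hz carrier is well beyond that limit.

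High-frequency sounds can still convey interaural timing through their envelopes, but here the envelope is the same in both ears. Low-frequency distortion products offer no plausible route either, since the difference tone at the modulation rate follows the envelope and is independent of carrier phase.

The jumps themselves might evoke responses within each ear. However, they occur at the minima of a fully modulated tone, where amplitude is zero, which minimizes spectral splatter. The diotic trials also contain equally large jumps, so any residual monaural effect should be matched.

Stimulus artifact could in principle depend on the relative phase of the two transducers, but the inserts are shielded, the level is moderate, and the carrier lies far above the analysis frequency. Acoustic crossover could turn phase differences into level differences, but the high interaural attenuation of inserts makes that negligible. Finally, drowsiness and electrode drift can change the measured 40 Hz response, but interleaving spreads them across conditions, which also share the same montage and number of epochs.

None of these gives a credible reason for the conditions to differ physiologically. The check should go ahead as written. The amplitudes can be expected, with high confidence, to agree within measurement noise, and a systematic difference would properly be investigated as a possible recording problem.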